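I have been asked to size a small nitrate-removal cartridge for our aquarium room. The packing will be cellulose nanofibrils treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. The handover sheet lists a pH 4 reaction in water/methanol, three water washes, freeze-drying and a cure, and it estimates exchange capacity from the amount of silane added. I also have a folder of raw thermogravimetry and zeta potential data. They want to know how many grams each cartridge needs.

The mass depends on how much ammonium stayed on the fibrils, and the amount added cannot tell me that. This batch was washed between a pH 4 reaction and the cure, so it may hold almost none. I will read the raw data first. A negative zeta potential and just one decomposition step near 350 °C would mean starting again.

In that case I will hydrolyse the silane, about 60 mmol per gram of cellulose, for two hours at pH 8. I will then react it with the fibrils in 2:1 water/methanol for 24 hours, still at pH 8 and room temperature. That probably gives it the chance to condense before I wash, freeze-dry and cure at 110 °C for an hour. I want to see positive charge and additional mass losses near 230 and 470 °C after an ethanol wash.

Nitrate uptake is unproven, so I must then measure it in our tank water. Dividing the nitrate load by that capacity gives the minimum packing mass. I should test flow too, because this preparation forms aggregates.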